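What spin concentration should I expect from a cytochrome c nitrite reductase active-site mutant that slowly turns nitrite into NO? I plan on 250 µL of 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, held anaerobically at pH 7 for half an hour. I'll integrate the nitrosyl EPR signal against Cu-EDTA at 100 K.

Best answer: People will warn you about overlap from the other hemes, but at 100 K they relax too fast to contribute. Look instead at the fact that you're counting an intermediate in a running reaction with hardly any feedstock. Such intermediates go on emptying after the input that refills them has dwindled.

Here the dye is that input, and NO release is the exit. Expect about 20–30 µM spins, which could easily be misread as a half-dead protein preparation.

To approach 60 µM, make the exit run backward with a large excess of NO donor. After your half hour, freeze one portion and add DEANO to the rest at 1.8 mM, using a 20 mM anaerobic stock at pH 11 or above. Keep it capped for 60 more minutes before freezing. Mutants can need that long, probably because sluggish release of the proximal ligand is what pulls reduction forward. The second tube should be two to three times as intense, with much the same shape.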